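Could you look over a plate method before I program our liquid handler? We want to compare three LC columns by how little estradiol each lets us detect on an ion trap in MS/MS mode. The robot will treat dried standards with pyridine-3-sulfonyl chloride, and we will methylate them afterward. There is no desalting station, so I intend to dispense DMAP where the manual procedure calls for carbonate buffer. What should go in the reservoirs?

Load quinuclidine, which keeps roughly the buffer's signal and adds no inorganic salt. DMAP suits the aryl fluoride MPDNP-F, but for unknown reasons it sacrifices over half the signal with your reagent, and about a third with dansyl chloride. Every column would look less sensitive than it could be.

Fill one reservoir with sulfonyl chloride at 2 mg/mL and another with quinuclidine at 1 mg/mL, using acetonitrile for both. Dispense 20 µL of each per well, hold at 60 °C for 15 minutes, and dry. Then methylate as planned and compare the columns on those preparations.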